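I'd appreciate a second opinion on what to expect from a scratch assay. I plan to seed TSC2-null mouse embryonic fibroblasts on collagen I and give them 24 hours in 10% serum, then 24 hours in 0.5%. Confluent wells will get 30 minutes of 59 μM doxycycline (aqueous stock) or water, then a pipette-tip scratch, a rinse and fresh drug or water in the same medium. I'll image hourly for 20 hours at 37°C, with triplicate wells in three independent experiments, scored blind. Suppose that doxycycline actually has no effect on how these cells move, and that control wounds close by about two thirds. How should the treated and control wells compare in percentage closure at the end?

If I follow a cell through this, it spends a day attaching and growing, then a day in 0.5% serum as part of a crowded sheet. Lacking TSC2, it keeps mTORC1 active, so I can't assume it becomes fully quiescent. Still, scarce growth factors and confluence should slow its cycle. After half an hour of drug, its neighbours are scraped away, it is briefly rinsed, and it starts crawling into the gap in the same medium as before.

Could doxycycline slow closure by stopping this cell dividing? At 59 µM, roughly 26–30 µg/mL, it can inhibit mitochondrial translation. But the cell starts with working respiratory complexes, which are depleted gradually through turnover and growth, so much of the effect on proliferation takes days. Meanwhile, early closure comes mainly from spreading and crawling, and most divisions occur behind the edge. If division supplied roughly a tenth to a fifth of the closure and the drug cut that by a quarter, I would lose only two or three percentage points. A large gap would need both vigorous division and rapid arrest, which seems unlikely here.

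Could the cell die instead? TSC2-null cells are vulnerable to energy stress, and low serum leaves more drug unbound. Yet it has fresh medium with glucose, only about 20 hours of exposure, and brief hourly illumination, which should cause little tetracycline phototoxicity with ordinary transmitted light. I would not expect enough death to hold back the edge, and rounding or detachment would show in the images.

I therefore expect treated and control wells to close by about the same amount, roughly two thirds at 20 hours, with any treated shortfall limited to a few points and probably within scratch-to-scratch variation. Counting mitoses and detached cells in the existing images would check this without changing the design.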